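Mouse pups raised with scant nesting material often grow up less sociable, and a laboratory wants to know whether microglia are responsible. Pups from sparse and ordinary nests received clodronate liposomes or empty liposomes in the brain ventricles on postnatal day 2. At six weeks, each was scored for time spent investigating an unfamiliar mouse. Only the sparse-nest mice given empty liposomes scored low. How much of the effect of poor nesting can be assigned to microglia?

Add saline and uninjected groups under both nesting conditions. To see why, define D as the sparse-nest mean minus the ordinary-nest mean. Let S be stress alone, P its interaction with anesthesia and injection, and L its interaction with liposomes, which microglia engulf. Then:

D(uninjected) = S

D(saline) = S + P

D(empty) = S + P + L

Removing microglia could erase all three terms, producing a rescue even when S is zero. Successive subtraction isolates P and L. Both are hypothetical here, so estimate them with confidence intervals. Similar deficits across all three controls, shrinking with clodronate, support microglial involvement in stress alone.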